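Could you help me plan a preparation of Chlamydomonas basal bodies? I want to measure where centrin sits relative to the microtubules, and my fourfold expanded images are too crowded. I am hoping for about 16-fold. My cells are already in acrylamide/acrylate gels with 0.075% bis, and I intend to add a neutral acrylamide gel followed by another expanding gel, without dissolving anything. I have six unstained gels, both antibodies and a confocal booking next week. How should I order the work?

The key addition is a radical treatment before each new casting. Your gels carry vinyl groups from half-reacted bis, and these are attached, so washing leaves them in place. Casting directly could stitch the new network to the old one and hinder even swelling.

1. Rock the expanded gels gently for 2.5 hours at 37 °C in pure water containing 0.2% ammonium persulfate and 0.2% TEMED. Leave out all monomer, so that the radicals consume the vinyl groups without building another network.
2. Clear the initiator with half an hour in water at 37 °C and half an hour at room temperature.
3. Stain, re-expand in water and take reference images.
4. Cast the neutral gel, which keeps the ionic monomer solution from roughly halving the sample's width.
5. Repeat the treatment and washes for this new gel, and confirm that both fluorescent signals remain.
6. Infiltrate and polymerize the last gel, then swell it in water.

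I cannot promise how much this will help in algae. Leave two gels untreated, and compare expansion, distortion and microtubule continuity using the reference images.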